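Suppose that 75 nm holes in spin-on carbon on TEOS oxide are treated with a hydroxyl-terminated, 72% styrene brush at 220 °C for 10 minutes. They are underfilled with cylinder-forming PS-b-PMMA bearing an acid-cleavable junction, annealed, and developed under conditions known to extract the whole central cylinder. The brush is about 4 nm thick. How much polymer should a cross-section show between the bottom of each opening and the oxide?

Incomplete development is the obvious concern, but these conditions empty the cylinder, so it can be put aside.

More important is that the cavity is built from two substances, and only their coating is specified. Wetting depends on what lies under a graft as well as on its recipe. Furthermore, a surface that attracts one block of a copolymer also recruits the block bonded to it. The first forms a skin and the second a layer over that skin, so attraction need not produce a continuous path to the surface.

In this case the carbon becomes PS-wetting, while the oxide stays PMMA-wetting, plausibly because fewer chains graft there, although this explanation is unconfirmed. PMMA therefore lines the floor, PS accumulates over it, and the central cylinder ends on that PS. The tempting answer of 4 nm is roughly ten times too small, and an etch based on it would leave the holes closed.

Expect several tens of nanometers of polymer, much of it a PS plug, even though the holes look open from above. The exact thickness must be measured by cross-sectional TEM for the geometry and fill in use. To open the holes, apply directional oxygen plasma before the fluorocarbon etch. If, for illustration, the residue were 40 nm and the in-hole rate 4 nm per second, allow 10 seconds plus overetch, provided that enough mask survives that exposure.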